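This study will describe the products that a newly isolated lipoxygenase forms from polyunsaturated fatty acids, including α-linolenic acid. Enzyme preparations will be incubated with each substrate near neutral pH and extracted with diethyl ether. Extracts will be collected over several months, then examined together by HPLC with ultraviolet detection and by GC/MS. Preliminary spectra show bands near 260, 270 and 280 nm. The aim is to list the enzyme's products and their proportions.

Such extracts are usually banked in methanol, on the unsafe assumption that every epoxytriene hydrolyzes as quickly as leukotriene A4. The 15,16-epoxytriene of α-linolenic acid seems to withstand 30 minutes of neutral incubation plus ether extraction, and methanol gradually converts it into two equally abundant 9-methoxy-16-hydroxy artifacts.

We will therefore bank extracts in dry acetonitrile under argon at −80°C, with companion aliquots in methanol. A pair accumulating only in the companions will be counted as surviving epoxide. Because the evidence covers one enzyme system and acetonitrile storage is untested, we will also analyze fresh portions.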